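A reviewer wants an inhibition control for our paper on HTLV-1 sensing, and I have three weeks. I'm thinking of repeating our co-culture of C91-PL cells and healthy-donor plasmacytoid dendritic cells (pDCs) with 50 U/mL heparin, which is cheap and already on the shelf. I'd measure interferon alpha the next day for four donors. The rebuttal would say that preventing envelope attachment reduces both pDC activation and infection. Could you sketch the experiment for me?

Use the envelope's receptor-binding domain (RBD) for the reviewer's control. It reduces binding, interferon and transmission with infected cells. Heparin at your dose increases interferon and pDC conjugates in co-culture with an infected line, and transmission doesn't detectably change. Expect it to undercut your sentence, although the increase apparently rests on a single line.

If you keep heparin, make it a test condition. Split each donor's pDCs among vehicle, RBD and several heparin doses, using 20,000 pDCs and 20,000 infected cells per well. Take supernatants at 20–24 hours and compare within donors.

Your claim about infection needs its own measurement, so apply the same treatments to a reporter T-cell assay. Add pDCs stimulated with a TLR7 agonist, with and without each competitor, to look for direct effects on them.

If interferon rises, don't tell the reviewer that heparin bridges the cells, since that is only one possible explanation. Claim reduced sensing only where interferon drops with an unchanged agonist response, and reduced infection only where the reporter drops. Order the RBD today.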